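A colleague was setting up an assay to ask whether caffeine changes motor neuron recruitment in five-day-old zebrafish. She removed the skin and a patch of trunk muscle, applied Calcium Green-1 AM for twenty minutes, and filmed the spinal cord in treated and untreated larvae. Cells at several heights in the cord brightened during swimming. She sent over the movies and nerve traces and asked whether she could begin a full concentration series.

The preparation should change first. Dye placed on an exposed cord can enter interneurons, so an apparent caffeine effect might belong to another cell type. Removing muscle can also cut motor axons, which supply the nerve signal and are thought to carry dye to the somata. Twenty minutes may leave those somata dim. The sizes of these risks are unknown, but she can avoid them by leaving the muscle whole and loading for longer.

1. Make a stock from 50 µg of Calcium Green-1 AM and 20 µL of Pluronic F-127:DMSO (1:4). Dilute it 1:50 in Ringer's to about 40 µM.
2. Anesthetize in 0.02% tricaine. Peel the midbody skin from each side and dissect no further.
3. Leave the muscle in dye for a full hour, shielded from light, and wash thoroughly.
4. Paralyze with 0.1 mM α-bungarotoxin and rinse away the tricaine.
5. Film somata at about 20 Hz through a 20× or 40× dipping objective, recording a motor nerve at an intermyotomal cleft.
6. Subtract background and compute ΔF/F = (F − F0)/F0, with F0 averaged over about ten resting frames. Try a 10% activity threshold and compare it with the noise between swims.

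She can expect most nearby motor neurons to fill, with little uptake by sensory neurons. Even without caffeine, around a third of labeled cells may sit out a given swim, and that share varies widely.

The evidence for selectivity is slim and assumes that Calcium Green distributes like Rhod-2. Before scaling up, she should load Rhod-2 AM the same way in fish with GFP-marked motor neurons, since Calcium Green overlaps with GFP. Upward of four in five GFP cells should contain dye, and only about one dyed cell in twenty should lack GFP. Rhod-2 signals calcium weakly here, so the caffeine assay itself should use Calcium Green.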